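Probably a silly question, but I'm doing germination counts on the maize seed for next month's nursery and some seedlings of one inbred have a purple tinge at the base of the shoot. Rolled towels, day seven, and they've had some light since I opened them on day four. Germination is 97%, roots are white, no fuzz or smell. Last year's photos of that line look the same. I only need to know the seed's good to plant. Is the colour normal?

Yes, the colour is normal, and the seed is good to plant. The purple is anthocyanin, which many maize inbreds make at the base of the shoot once light reaches them, so opening the towels on day four would have brought it out. How much develops depends on the line, which is why last year's photos look the same. Some seedlings will simply have caught more light than others.

With 97% germination and clean white roots, there's no need to retest. Count the purple seedlings as normal if their roots and shoots are well formed, keep the seed cool and dry until next month, and sow at your usual rate.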